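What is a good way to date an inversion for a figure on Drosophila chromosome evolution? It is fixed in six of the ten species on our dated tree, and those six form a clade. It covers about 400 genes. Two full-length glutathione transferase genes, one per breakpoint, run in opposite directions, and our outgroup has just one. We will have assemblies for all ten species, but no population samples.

You have two changes to account for, an extra gene and a flipped segment, and your outgroup shows only the state before both. A before-and-after comparison can't tell you whether changes within the interval were simultaneous. Give them one date, and whichever came second is backdated.

In your case, divergence between the transferases would time the extra gene. Attach that number to the inversion and your figure could put it on a branch far too deep.

People do this because repair of staggered breaks makes inverted copies at the moment of inversion. But a break between older tandem duplicates leaves the same layout, and is too frequent to discount as the less parsimonious route. Two whole genes from a commonly clustered family should make you suspect it.

Draw the inversion as a bar running from the six carriers' split from their nearest noncarrier to their own common ancestor. Check the four noncarriers for adjacent copies, and align both breakpoints against their arrangement, noncoding DNA included. Then date the duplication as corrected synonymous divergence divided by 0.022, which gives millions of years. If that fits the bar and you find the shared spacer and gene fragments of staggered breaks, use it for both events. Otherwise give it a separate symbol, and describe it as an approximate maximum for the inversion.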